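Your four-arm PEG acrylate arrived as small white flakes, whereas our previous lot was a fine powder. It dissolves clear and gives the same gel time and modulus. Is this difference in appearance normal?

Yes, this is normal. Four-arm PEG acrylate can come as powder, granules or small flakes, depending on how the lot was precipitated, dried and broken up. A clear solution with the same gel time and modulus is good evidence that it is equivalent, so carry on with your usual protocol and concentration.

Flakes may take a little longer to dissolve, so check that they have all gone before adding crosslinker or initiator. Store the material dry and dark at around −20 °C, or as the label directs, and let the bottle reach room temperature before opening, since condensation can slowly hydrolyse the acrylate ends.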